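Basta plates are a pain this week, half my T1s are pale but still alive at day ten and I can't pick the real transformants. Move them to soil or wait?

Move the best candidates to soil now and finish selecting with a spray. Basta is often slow and ambiguous on plates, especially with sucrose or crowded seedlings, and waiting mostly stresses the real ones. Assuming these are Arabidopsis from a floral dip, expect only around 1% transformants, so most of the pale half will be escapes.

1. Pick seedlings with green, expanding true leaves and a growing root. Cotyledon color is less reliable. Put borderline ones in a separate tray if you are short of lines.

2. Rinse off the agar, transplant into moist soil and keep them covered for three or four days.

3. Spray with about 120 mg/L glufosinate ammonium, three times at intervals of two or three days. Calculate from the active ingredient, since formulations differ. Include some wild type, which should be clearly dying within a week or so.

4. Confirm survivors by PCR, or by fluorescence if your construct has a reporter.

If nothing stands out yet, give the plates another three or four days. If wild type survives just as well on that batch, remake them with fresh glufosinate at 10 mg/L, omit the sucrose and sow thinly.

Next time, you can skip plates by sowing T1 seed straight on soil and spraying from about a week after germination.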